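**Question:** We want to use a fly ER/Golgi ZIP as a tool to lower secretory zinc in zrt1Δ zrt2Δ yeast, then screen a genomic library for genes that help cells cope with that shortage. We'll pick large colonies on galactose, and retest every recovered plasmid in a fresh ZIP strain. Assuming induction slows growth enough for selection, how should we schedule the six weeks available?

**Best answer:** Colonies that escape by losing ZIP expression are the familiar nuisance, and your retest will remove them.

The schedule hangs on something earlier: your tool creates a deficit by putting the missing material somewhere else. A selection responds to whichever disturbance restricts growth, regardless of which you intended.

You intend low luminal zinc, but you also get raised cytosolic zinc. For the one insect ZIP on which the evidence rests, the latter is probably what restrains growth, despite the uptake deletions. You could spend six weeks collecting genes for zinc tolerance and describing them as genes for surviving scarcity.

Reserve week one for a rescue test with TPEN, a chelator that acts within cells. Spot ZIP and vector strains on galactose alone and with 20 µM TPEN, lowering it if the control does badly. Include 3 mM ZnCl₂ if you can, though poorer growth there is ambiguous alone. If zinc rescues, depletion is plausible, and you can give two weeks to selection and three to retesting. If neither treatment helps, the premise remains unproven. If the ZIP strain itself grows better on TPEN, cytosolic excess is the likelier cause, so redesign the selection before transforming the library.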